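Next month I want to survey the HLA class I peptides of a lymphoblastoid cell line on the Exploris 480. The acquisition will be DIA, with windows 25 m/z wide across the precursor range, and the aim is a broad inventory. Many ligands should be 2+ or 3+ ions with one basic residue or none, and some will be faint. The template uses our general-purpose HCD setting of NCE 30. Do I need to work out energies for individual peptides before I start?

Each spectrum in this survey will come from isolating a wide slice of m/z and fragmenting everything in it together. Peptides with different charges, lengths and compositions will share the same collision event, and the software will sort out their fragments afterward.

I know when individual energies matter. Precursors carrying more charges than they have Arg, Lys and His residues tend to have lower optima, sometimes down in the mid-teens. In a sensitive targeted assay, where I select one precursor at a time, keeping 30 often loses signal. There I would infuse standards, sweep from 4 to 42, and assign each charge state its best value.

Plenty of my ligands will fit that description, but my windows are 25 m/z wide. I can't give one ion its favorite energy without giving that energy to all its neighbors. A table of individual optima would have nowhere to go in this method, whatever the reason those optima differ. Wide-window DIA needs a general-purpose energy, so I'll keep the template's setting and book the run.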